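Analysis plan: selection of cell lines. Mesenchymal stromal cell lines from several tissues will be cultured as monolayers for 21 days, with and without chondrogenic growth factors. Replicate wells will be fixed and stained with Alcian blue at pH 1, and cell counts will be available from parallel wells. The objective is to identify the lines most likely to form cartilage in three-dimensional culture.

Lines are conventionally ranked by total stain, but poor cartilage formers can match good ones through dye held within their cells. Neither cell counts nor uninduced controls correct for cellular staining that arises with induction. We will therefore score location first and credit only extracellular matrix.

Before any extraction, coded wells will be photographed in brightfield and phase contrast with 10× and 20× objectives. Fields will be classed as unstained, intracellular (blue cell bodies with clear gaps), extracellular (blue between and beyond cells) or mixed. Clumps without matrix at their edges will be recorded as unresolved.

Each line's score will be the fraction of induced fields containing blue matrix minus the corresponding control fraction. Only reproducibly positive lines will advance, in score order, with differences inside replicate scatter treated as ties. Results will be tabulated by tissue.

Because this score is unvalidated, selected lines and one rejected line will be assessed after 28 days in 3D for safranin O staining, collagen types II and I, and mineralisation.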